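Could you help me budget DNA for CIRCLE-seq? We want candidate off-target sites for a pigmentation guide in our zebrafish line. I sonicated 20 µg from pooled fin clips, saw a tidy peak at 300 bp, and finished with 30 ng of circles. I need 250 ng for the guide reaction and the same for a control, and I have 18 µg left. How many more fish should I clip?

The fraction of DNA that ends up as circles can depend strongly on how it was broken, even when the fragments are the right size. One untested explanation is that sonicated ends ligate poorly, and a fragment survives only with adapters on both ends. Scaling up your preparation would take over 300 µg, so try enzymatic fragmentation before clipping any fish.

1. Move the DNA into EDTA-free buffer, since EDTA inhibits the enzymes.
2. Run a short digestion time course on a small portion, using a kit such as KAPA HyperPlus, and pick the time that gives 300 bp.
3. Digest 4 µg, then end-repair, A-tail, ligate the stem-loop adapter and treat with exonucleases as before.
4. Apply USER and polynucleotide kinase, circularize at 5 ng/µL, and finish with Plasmid-Safe DNase.
5. Divide circle mass by input mass to get recovery. Your two reactions require 500 ng divided by that fraction.

If you reach 5%, for example, 10 µg covers both. Support for this switch is thin and gains will vary, so let your own recovery decide whether you need more fins.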